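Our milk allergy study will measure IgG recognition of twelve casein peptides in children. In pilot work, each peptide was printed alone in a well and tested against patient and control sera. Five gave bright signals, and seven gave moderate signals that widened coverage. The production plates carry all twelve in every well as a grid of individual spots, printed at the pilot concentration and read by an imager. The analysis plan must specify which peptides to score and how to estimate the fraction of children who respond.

Score all twelve peptides, and call a child reactive if any spot exceeds its cutoff.

Moderate peptides become a concern when several peptides are blended into one coating at a fixed total. Identical molecules are then seldom neighbors, and signal typically drops below that of the serum's best peptide, probably because antibodies held by one arm wash away. These plates, however, give each peptide its own spot at the pilot concentration. An antibody finds the same neighbors as before, so there is no reason to trim the panel or discount its coverage.

The analysis will proceed in the ordinary way.

1. Run patients and controls with the same serum dilution, detection reagent and imaging settings, distributing both groups across plates.
2. Inspect the images, and exclude missing, smeared or merged spots under rules fixed in advance.
3. Subtract each serum's signal on a peptide-free area from its spot signals.
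4. Set a cutoff for each peptide from negative sera run on production plates. Twelve readings offer twelve chances of a false positive, so adjust the cutoffs until the whole panel meets the specificity target.
5. Divide the number of children with at least one positive spot by the number with valid results. Report that fraction with a 95% confidence interval, along with the recognition frequency of each peptide.
6. Base the final estimate on children whose sera played no part in choosing peptides, and confirm specificity on fresh controls.

Laboratories have had differing results when combining peptide assays, so include the usual bridging check for a new plate format. Run several pilot sera, including some near the cutoffs, on both layouts and compare them peptide by peptide. Agreement is expected. If they disagree, examine printing quality and imager settings first.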